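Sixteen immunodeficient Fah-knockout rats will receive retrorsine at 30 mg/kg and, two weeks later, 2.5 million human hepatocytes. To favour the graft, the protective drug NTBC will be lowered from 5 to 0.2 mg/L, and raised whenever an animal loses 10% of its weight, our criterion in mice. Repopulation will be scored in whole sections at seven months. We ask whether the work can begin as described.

The criterion for ending each injury phase comes from animals other than those it must protect. Figures transferred like this bring along the physiology of their source, and mislead wherever the newcomers differ. Behavioural testing offers an example: ordinary mice bury about half the marbles offered, but mothers with pups bury almost none, so an experiment built on the usual baseline cannot detect a decrease.

This proposal expects rats to give the ample warning that mice do. Their injury probably outruns their weight loss, so the scales may reassure you while recipients are being lost. Nor does partial dosing remove the danger, since continuous 0.2 mg/L gives a median survival of about three weeks.

I request one revision. Weight is not a dependable measure of liver damage in rats, and triggering on it at this dose is untested, so fix the dates in advance. Begin a week before transplantation, with seven days at 0.2 mg/L followed by four at 5 mg/L, and repeat throughout. Allow no weekend slippage, because nine-day phases are fatal to roughly half. Retain the 10% criterion solely for earlier rescue.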